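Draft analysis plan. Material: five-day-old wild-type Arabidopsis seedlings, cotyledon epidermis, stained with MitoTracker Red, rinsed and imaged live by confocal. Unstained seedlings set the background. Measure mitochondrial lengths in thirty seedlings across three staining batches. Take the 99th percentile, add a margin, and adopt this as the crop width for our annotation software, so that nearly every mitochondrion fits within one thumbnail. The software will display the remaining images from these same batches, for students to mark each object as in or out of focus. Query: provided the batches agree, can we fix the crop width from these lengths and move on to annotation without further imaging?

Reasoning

What matters here is whether the lengths you measure represent the objects your students will see. A long fluorescent object could be two touching mitochondria, or one smeared by streaming during the scan. Mounting stress and the dye itself can also change mitochondrial shape. Any of these would concern me if you were reporting native morphology, and agreement between batches would not exclude them. But the thumbnails come from the same batches, so those effects should be present in both the measured images and the remaining ones.

Then there are mitochondria you might miss. The cotyledon cuticle can make dye entry patchy, and MitoTracker Red uptake depends on membrane potential, so some will be faint or invisible. Those will be equally absent from the annotation set and need no room in a thumbnail. Chloroplast autofluorescence could add large false objects, but your unstained seedlings should reveal that, and it would tend to make the crop unnecessarily generous.

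The one mismatch I can see is focus. You will probably measure reasonably sharp objects, whereas students must also judge blurred ones, which can look wider. In a confocal image, though, objects dim quickly as they leave the focal plane, so the extra spread should be modest and your margin can absorb it. Thirty seedlings should also supply plenty of mitochondria for a useful 99th percentile, and occasionally clipping a long one would hardly prevent a judgement about focus.

So yes, provided the batches agree, fix the crop width and move on to annotation. I am confident that this purpose needs no further imaging.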